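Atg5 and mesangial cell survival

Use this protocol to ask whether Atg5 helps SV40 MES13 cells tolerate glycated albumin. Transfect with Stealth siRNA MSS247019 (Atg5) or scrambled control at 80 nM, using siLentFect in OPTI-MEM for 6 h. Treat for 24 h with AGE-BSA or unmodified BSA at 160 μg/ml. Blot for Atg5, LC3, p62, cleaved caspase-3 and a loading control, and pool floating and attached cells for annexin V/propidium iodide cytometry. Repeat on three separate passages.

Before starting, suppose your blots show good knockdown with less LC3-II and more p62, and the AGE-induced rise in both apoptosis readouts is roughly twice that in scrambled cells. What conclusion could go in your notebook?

I first want to know whether the knockdown did anything functional. Less Atg5, less LC3-II and more p62 together fit impaired autophagosome formation. Cleaved caspase-3 and annexin V agree on apoptosis, and pooling floating with attached cells means I haven't discarded the dying ones.

My main question is whether this one siRNA also silences partly matching transcripts that affect survival. That is possible at 80 nM, and a scrambled sequence cannot control for it. Stealth chemistry limits sense-strand activity, although the guide strand can still act through its seed. How much would that have to explain? I am comparing the rise from BSA to AGE-BSA within each siRNA, so toxicity that simply adds background death subtracts out. An unintended target would have to double the response to AGE itself. General fragility could do that, but I would expect it also to show as extra death in the Atg5 siRNA wells given plain BSA, which I already have for comparison. A hidden sensitising effect remains possible, but it is less likely than the verified loss of a pathway that clears damaged proteins and mitochondria.

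I also wonder about stress from the transfection, but both groups receive the same lipid, RNA dose and time in OPTI-MEM, so that is unlikely to produce a twofold difference between them.

I would therefore write: "In SV40 MES13 cells, Atg5 knockdown with one siRNA gave marker changes consistent with reduced autophagy and roughly doubled the apoptosis induced by 160 μg/ml AGE-BSA over 24 h, across three passages. This supports a protective role for Atg5, probably through autophagy." A second sequence or an siRNA-resistant rescue would strengthen the attribution for publication, but that entry is justified as it stands.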